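Calcium still rises in stimulated cells overexpressing a β2 adrenergic receptor with a so-called uncoupling mutation. Probably a little working receptor, helped by amplification, is enough. The wider warning is that a slightly altered molecule can make a poor negative control, whatever it is called.

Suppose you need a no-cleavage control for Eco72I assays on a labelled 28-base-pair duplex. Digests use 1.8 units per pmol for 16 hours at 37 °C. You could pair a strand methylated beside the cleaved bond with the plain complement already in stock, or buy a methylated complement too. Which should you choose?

The cheaper design lets a minimal change define the baseline, and any activity it spares makes that baseline read high. One methyl group is the equivalent of the receptor mutation, in pattern if not in mechanism. Fragments in that lane could lead you to discard good enzyme or subtract real signal.

Buy the second strand. For unknown reasons, this digest cuts about half of DNA methylated on either strand alone, even right beside the bond, whereas fully methylated DNA resists.

1. Anneal the unmethylated, both hemimethylated and fully methylated duplexes.
2. Digest them alike and run a 20% polyacrylamide gel with 8 M urea.
3. Confirm complete cutting of the unmethylated duplex, and record the hemimethylated fractions cut.
4. Use only the fully methylated duplex as the protected control.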